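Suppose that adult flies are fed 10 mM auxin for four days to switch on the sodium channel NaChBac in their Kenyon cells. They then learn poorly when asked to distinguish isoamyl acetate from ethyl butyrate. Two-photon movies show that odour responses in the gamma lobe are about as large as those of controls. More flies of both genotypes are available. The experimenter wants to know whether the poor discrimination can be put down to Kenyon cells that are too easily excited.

Start from what produces the fluorescence. As a rough sketch,

axonal signal ≈ g × (aN + bP),

where N is spike number, P is slow depolarisation, a and b are their calcium contributions, and g is local gain. The signal tracks N only if everything else stays fixed.

NaChBac adds long plateaus, raising P, and days of expression give compensation time to raise g. The product can therefore look normal with N near zero. This mechanism is inferred, but in Kenyon cells axonal and dendritic responses can indeed recover while spiking remains almost absent. The procedure follows from this.

1. **Measure N directly.** Make somatic whole-cell recordings in vivo on day four, matching the learning test. Use about ten cells per group, with auxin-fed controls lacking NaChBac.
2. **Fix the input.** Excitability is output for a given input, so hold near −60 mV and inject one-second steps from −40 to +100 pA in 10 pA increments. Adjust until controls fire reliably.
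3. **Separate N from P.** Count only fast, narrow spikes, verifying these small events by eye. Score plateaus longer than 100 ms separately.
4. **Compare the groups.** Examine rate against current, peak rate and input resistance. Unchanged resistance argues against leak explaining missing spikes.
5. **Verify the channel.** In voltage clamp, step from −100 mV to voltages up to +30 mV. Apply a 50 ms moving median, subtract the current in the last 100 ms, and take the inward peak in the first 100 ms. Expect a few hundred picoamperes. Analyse with and without recordings below 0.8 GΩ, which can conceal it.
6. **Use somata if you cannot patch.** Their odour responses stay reduced when axonal responses recover. Average ΔF/F over all of them, since thresholding would discard the silenced cells.

More spikes at equal current support hyperexcitability. Fewer mean suppression, which calls for a different manipulation, validated in the same way.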